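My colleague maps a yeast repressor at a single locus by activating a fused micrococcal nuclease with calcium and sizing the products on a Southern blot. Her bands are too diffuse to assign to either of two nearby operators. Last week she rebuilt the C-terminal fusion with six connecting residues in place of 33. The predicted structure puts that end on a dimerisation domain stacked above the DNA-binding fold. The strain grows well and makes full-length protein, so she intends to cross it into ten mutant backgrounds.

The crosses should wait. Growth and intact protein do not show that the nuclease reaches DNA. Whatever the readout, cutting starts from the tagged terminus, and this one is probably held aloft, so six residues may yield no cleavage at all. She should run both fusions through a calcium time course beside free nuclear nuclease and probe the locus. Poor reach is a plausible but unproven cause of such failures, which makes that check necessary. Meanwhile, the long linker should remain her default, with an N-terminal fusion as the better route to a different pattern.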